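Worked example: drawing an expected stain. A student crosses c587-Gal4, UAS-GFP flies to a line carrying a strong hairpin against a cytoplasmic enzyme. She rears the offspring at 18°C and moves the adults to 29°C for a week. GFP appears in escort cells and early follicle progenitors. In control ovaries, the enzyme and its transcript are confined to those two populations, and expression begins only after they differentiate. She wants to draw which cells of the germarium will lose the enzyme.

A hasty drawing copied from GFP would wrongly spare the cap cells if the target were a protein that cap cells make. RNAi driven by c587 can deplete protein there without visible GFP, even after rearing at 18°C. Weak Gal4 activity probably supplies enough hairpin, and earlier activity in larval precursors may contribute. For a broadly expressed target, the drawing must therefore extend beyond the green cells.

This enzyme, however, is made only in escort cells and early follicle progenitors. Cap cells and their precursors have none to lose, so any hairpin they produce cannot change the stain. Every cell type that contains the target is already within the GFP pattern, and the student can copy that pattern as usual.

She should draw the control with signal in both populations. Beside it, she should draw the knockdown with strong depletion in escort cells and depletion in early follicle progenitors. Cap cells, the terminal filament and germ cells stay blank in both panels. Staining the two genotypes side by side will then show how well the hairpin works.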